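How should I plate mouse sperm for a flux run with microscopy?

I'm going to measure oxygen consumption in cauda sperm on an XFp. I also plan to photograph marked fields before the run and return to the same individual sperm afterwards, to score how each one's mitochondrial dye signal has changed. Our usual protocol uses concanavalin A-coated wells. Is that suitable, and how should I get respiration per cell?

Yes, keep the coating. The deciding detail is that you need to find the same individuals twice.

If you wanted only well-level rates, attachment could be an unnecessary step. B6D2F1 cauda sperm give steady oxygen consumption and acidification on the XFp when left free at about 8 × 10⁶ per 200 µl, and oxygen recovers fully between readings. People working that way normalize to the sperm in the 2 µl chamber, assuming an even suspension. But free sperm swim and get stirred every cycle, so your second photograph would show different cells.

Here is how I'd proceed.

1. Coat the wells according to your existing protocol, including the blanks so that the backgrounds match.

2. Load your normal number for attachment and check that you can distinguish individual midpieces. Don't borrow the eight-million load, which would crowd the image.

3. Let the sperm bind as usual, gently wash off loose ones and add warm assay medium. This keeps the measured population close to the one you can see.

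4. Photograph your fields, saving their coordinates and the plate's orientation. Keep the cells warm while you work.

5. Run your standard flux program.

6. Return to those coordinates with identical imaging settings. Match sperm by head position and neighboring cells, and score only those you can identify confidently. Note any losses, since detachment affects both the pairing and the cell count.

7. Estimate the attached population from representative fields, and calculate rate per sperm = background-corrected rate / attached sperm in the well. Don't use concentration × 2 µl, because your cells are on the chamber floor and a sample of the medium would miss them.

The flux result will still be an average for the well, while the images give you changes in single cells. Getting both requires the sperm to stay put, so go ahead with your concanavalin A plates.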